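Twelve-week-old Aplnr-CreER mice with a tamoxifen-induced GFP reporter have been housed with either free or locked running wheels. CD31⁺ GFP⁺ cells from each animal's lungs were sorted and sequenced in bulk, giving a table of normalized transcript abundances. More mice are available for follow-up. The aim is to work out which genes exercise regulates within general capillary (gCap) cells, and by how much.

Begin with what enters the tube. The driver marks gCap cells plus some arterial and venous endothelium, so a gene's measured abundance is approximately

B = (1 − f)C + fV,

where C is its gCap abundance, V is its abundance in the other labeled cells, and f is their share of the RNA.

Sections suggest f is near 0.04, assuming equal recovery and RNA content. This is only a guide, since imaging can miss the finest vessels and sorted purity has not been measured.

Suppose C = 1 and V = 100. Then B is about 5 at f = 0.04 and about 9 at f = 0.08. Composition alone nearly doubles the signal. For a shared marker such as Gpihbp1, B barely moves, so it cannot reveal f.

The table therefore describes gCap-enriched cells. When a conclusion rests on genes with V far above C, reduce f by piloting a CD157⁻ Kit-high gate. Where C is near zero, B ≈ fV, so falling Slc6a2 and Gja5 relative to the parent gate test whether venous and arterial cells were removed.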